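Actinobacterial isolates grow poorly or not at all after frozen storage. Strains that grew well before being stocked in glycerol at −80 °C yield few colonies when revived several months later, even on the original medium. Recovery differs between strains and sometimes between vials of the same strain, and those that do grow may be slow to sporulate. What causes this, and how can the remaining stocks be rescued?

The likeliest cause is freezing mycelium or poorly sporulated cultures, which survive less well than mature spores. Clumps, poorly mixed glycerol and repeated thawing would explain differences between vials.

Thaw one vial quickly and use all of it, dividing it between the original agar, a dilute medium such as R2A, and tryptic soy broth. Omit antibiotics and incubate at about 28 °C for three to four weeks, keeping plates from drying. If nothing grows, try any old plates or slants, even dried ones.

Passage survivors once or twice on oatmeal or soya flour mannitol agar to encourage sporulation, using several colonies to avoid selecting a defective variant. Confirm identity, then freeze dense spore suspensions in 20% glycerol as single-use aliquots. For nonsporulating strains, use plenty of young, gently dispersed mycelium.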